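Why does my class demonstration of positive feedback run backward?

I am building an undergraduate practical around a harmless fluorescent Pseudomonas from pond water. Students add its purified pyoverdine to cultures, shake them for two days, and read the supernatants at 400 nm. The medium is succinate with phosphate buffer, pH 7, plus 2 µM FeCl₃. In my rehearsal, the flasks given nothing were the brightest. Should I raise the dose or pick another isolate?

Try a different iron salt before either. In neutral phosphate, 2 µM ferric chloride can leave cells iron-limited, so they make plenty of pigment unprompted. Added pyoverdine supplies them with iron and lowers production, hiding any stimulation. The same concentration of fresh ferrous sulfate can keep untreated cultures switched off for both days. Although it oxidizes in air, you need not assume that a chelator is required.

Set up your next rehearsal this way.

1. Acid-wash the flasks and prepare your phosphate medium at pH 7 with 4 g/L succinic acid, leaving out iron.
2. Pipette in pyoverdine to give 0, 1, 3 and 10 µM. Doing this first lets it capture iron that would otherwise precipitate.
3. Just before use, make 1 mM FeSO₄·7H₂O (27.8 mg in 100 mL), pass it through a 0.2 µm filter, and add 100 µL per 50 mL culture. Make a matching FeCl₃ series.
4. Use a small inoculum and shake at room temperature for 48 hours.
5. Spin out the cells and read A400 in a 1 cm cuvette. Divide by 0.019 for µM, then take away the amount supplied.

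The crucial flask is the ferrous one without pyoverdine, which should be cloudy but almost unpigmented. The recipe rests on a single P. putida strain, so if your isolate colors up, titrate iron and adopt the lowest level that represses it.

Students may object that pyoverdine merely hides the iron. Since binding is one-to-one, the 1 µM dose leaves 1 µM over. Have them check that this much ferrous sulfate represses on its own.

If available, a foreign pyoverdine controls for iron delivery. It must support growth of a mutant lacking your isolate's own pyoverdine receptor, because an unusable one induces through starvation. Present a stronger response to the native pigment as consistent with receptor-mediated feedback, though short of proof.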